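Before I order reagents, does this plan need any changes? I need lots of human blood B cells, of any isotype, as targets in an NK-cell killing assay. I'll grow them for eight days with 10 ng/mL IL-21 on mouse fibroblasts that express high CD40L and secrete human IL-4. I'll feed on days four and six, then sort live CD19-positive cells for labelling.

Feeder carryover is what most people would ask about, and your sort takes care of it. Less obvious is that one component delivers two signals as a package. Bundled signals tend to go untested separately, so one can be dragging down the response to the other without anyone noticing.

Your fibroblasts commit you to continuous IL-4 along with strong CD40 stimulation. That is likely to be a poor mixture here, though feeder lines differ and the mechanism is unproven. IL-4-secreting feeders can cost about half the yield, leaving you short of targets.

Even 1 ng/mL IL-4 can impair survival and expansion in IL-21 cultures, and high CD40L compounds the problem. It is worth tolerating for IgE switching, where abundant low expressers ease the first week, but you have no such need. Get a CD40L line that doesn't secrete IL-4, add only your 10 ng/mL IL-21, and check day-eight live counts in a few donors before scheduling the killing assays.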